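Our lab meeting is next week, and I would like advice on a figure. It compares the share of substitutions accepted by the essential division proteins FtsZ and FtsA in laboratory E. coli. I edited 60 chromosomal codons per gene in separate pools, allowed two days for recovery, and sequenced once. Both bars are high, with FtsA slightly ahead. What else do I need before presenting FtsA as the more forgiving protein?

You need evidence that both libraries have stopped losing variants. Even after two days, damaging edits can linger, and whichever gene sheds them more slowly will look too forgiving. Keep both pools growing exponentially for about 15 more generations, carrying roughly 1,000 edited cells per variant through each dilution. Sequence at the start and every five generations at similar depth, tracking the share of edits below about ten reads. Extend the run until that share levels off for both genes. Then redraw both bars from the same final generation, showing how much each dropped.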